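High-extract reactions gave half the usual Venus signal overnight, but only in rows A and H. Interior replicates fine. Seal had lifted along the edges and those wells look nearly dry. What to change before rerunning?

This is evaporation through the lifted seal, so keep the reaction recipe and change the plate setup. Move samples to the interior, leaving rows A and H and the outer columns free, and fill those wells with water. If the plate has gaps between wells, a little water there helps too.

Use a fresh optical qPCR film rated for your temperature, or a heat seal if available. Make sure the plate top is dry and at room temperature, since adhesive sticks poorly to a cold, damp plate. Press it down with a roller or applicator, especially around the perimeter, then spin briefly. For endpoint readings, incubate in a closed box with wet towels. In a reader, keep the lid a degree or two warmer than the plate if it allows, to limit condensation.

If you need every well, try the new seal overnight with water or dye at the same volume and check the edges in the morning. Larger reactions also tolerate drying better, but they get less oxygen, which Venus needs to mature, so keep the volume the same across comparisons.

Exclude the dried wells from this run. The interior data are usable if their volumes held, and you only need to repeat the conditions that lost replicates.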